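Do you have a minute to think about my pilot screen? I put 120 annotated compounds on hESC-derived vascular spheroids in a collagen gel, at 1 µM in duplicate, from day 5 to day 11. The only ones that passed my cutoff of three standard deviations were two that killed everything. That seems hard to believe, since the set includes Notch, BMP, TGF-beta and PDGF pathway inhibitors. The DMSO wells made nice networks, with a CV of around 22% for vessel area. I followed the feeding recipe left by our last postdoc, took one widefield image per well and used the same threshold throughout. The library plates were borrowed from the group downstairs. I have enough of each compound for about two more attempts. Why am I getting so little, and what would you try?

Your cutoff is the likeliest problem. Three standard deviations at a 22% CV demands a 66% change in area, which leaves little besides killing.

1. Reanalyse before spending any compound. Normalise within plates, rank by duplicate agreement and see whether inhibitors of the same pathway cluster. Add branching, width and sprout length, since Notch or PDGF inhibition can alter structure without changing area.
2. Read the feeding recipe. Serum can bind compounds, and any SB431542 would already be blocking TGF-beta signalling. Added VEGF and FGF2 can hide some effects and expose others: BMP inhibition may show more clearly without them, and Notch inhibition with them.
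3. Question the dose and stocks. DAPT and SB431542 are usually used at about 10 µM, and borrowed plates may have degraded. Ask about their history and check whether any VEGFR inhibitors worked.
4. Consider timing, because dosing from day 5 may miss effects on specification.

Next, run a small test with fresh sunitinib, DAPT, SB431542 and a BMP inhibitor at 1 and 10 µM, comparing your feed with serum-free medium with and without VEGF (50 ng/mL) plus FGF2 (20 ng/mL), and adding an earlier dosing arm. Check that your spheroids form networks unsupplemented in collagen. Include a few matching library wells. If only fresh stocks work, the plates are at fault.

Then rescreen at the best dose and timing with z-stacks, several spheroids per well and at least sixteen scattered DMSO wells per plate. If responses differed with growth factors, use both media as far as compound allows, each with its own controls, and accept hits from either. Take the top 15 to 20 compounds forward, saving your last attempt for their dose responses with a viability stain.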